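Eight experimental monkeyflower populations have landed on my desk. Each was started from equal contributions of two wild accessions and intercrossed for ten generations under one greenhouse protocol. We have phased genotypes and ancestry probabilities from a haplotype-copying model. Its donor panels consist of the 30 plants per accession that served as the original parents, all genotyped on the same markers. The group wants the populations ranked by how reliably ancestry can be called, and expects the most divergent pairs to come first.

These data arise as meiosis cuts and joins parental chromosomes, after which the model traces each stretch to the donors it best matches. I would doubt a ranking by divergence if the parents were unobserved and each available panel were about equally related to both sides. But these panels are the actual parents. Generations, starting proportions and panel sizes also match, so the usual Fst ranking is appropriate.

First, I will apply our normal genotype filters consistently and confirm that the parent labels agree with the crossing records.

Second, I will estimate Weir–Cockerham Fst between each pair of parental groups. I can use their genotypes directly, with no need to reconstruct sources from the descendants. I will use the sample count available at each site, add up the numerators and denominators separately, and divide once at the end.

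Third, I will sort the populations from highest Fst to lowest, treating very close values as ties.

Fourth, I will calculate expected accuracy to accompany the ranking. At each of G positions, let X₁ and X₂ be the probabilities that a plant's two haplotypes come from the first accession, and let X = X₁ + X₂. Then:

E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G + 2ΣX₁X₂].

I expect this to rise broadly with Fst, though it may level off as it nears one. If a population falls well out of line, I will look at its missing data, its phasing and its realised ancestry proportions.

Finally, I will send a table of rank, Fst and expected accuracy, noting that the last column assumes a correct model. If the group needs an absolute error rate, I can simulate descendants from the parental haplotypes and score the calls. For choosing where to begin, they can take the most divergent pairs, just as they intended.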